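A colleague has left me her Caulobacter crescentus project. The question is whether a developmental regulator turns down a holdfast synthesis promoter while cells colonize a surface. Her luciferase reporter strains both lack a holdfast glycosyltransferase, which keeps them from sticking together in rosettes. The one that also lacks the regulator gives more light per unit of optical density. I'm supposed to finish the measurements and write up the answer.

What I have is the regulator's effect in cells that can't build holdfast. Interrupting a polysaccharide pathway can change how its promoter responds to a regulator, so the extra light might all but vanish in adhesive cells. Having the same deletion on both sides doesn't protect me. The evidence for that is slim and comes from another organism, so I need to test it here.

I'll add wild type and the regulator single mutant, carrying her reporter, and run all four together under surface growth conditions. I'll collect attached and free cells, homogenize them and compare aliquots. If rosettes persist, total protein will be the denominator for every strain.

Then I'll work out the ratio and absolute change within each background, and test the regulator-by-background interaction in a two-way ANOVA on log signal.

The holdfast-producing pair supplies my answer. If her pair agrees, I can keep using it under these conditions. If only hers responds, I'll remake the strains, and report any surviving effect as specific to the holdfast mutant.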